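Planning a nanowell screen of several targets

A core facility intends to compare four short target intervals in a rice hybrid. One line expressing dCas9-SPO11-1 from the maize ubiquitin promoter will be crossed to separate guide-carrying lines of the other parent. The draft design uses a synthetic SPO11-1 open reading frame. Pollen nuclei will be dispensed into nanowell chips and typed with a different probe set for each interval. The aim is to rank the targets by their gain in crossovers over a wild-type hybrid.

Every cross depends on the same fusion, so settle its design first. Replace the bare reading frame with the genomic gene, introns included. An intronless fusion can leave rice spo11-1 mutants sterile and should not be relied on to add crossovers. Before crossing, show that the construct restores fertility to homozygous nulls while dCas9 alone does not, and that anthers contain intact fusion protein.

Next, give each probe set its own error measurement. Nanowells can yield false recombinants, for example when two nuclei share a well and some alleles go undetected. Over short distances, such calls may match real crossovers in number. On each chip, include combined pollen from the two parents, which can yield only false recombinants.

Convert counts to rates per genotyped nucleus, then compute gain = (guided − parental)/(wild type − parental). Raw ratios favour targets with cleaner probes. Present both versions, propagate error from all three counts, and leave poorly resolved targets unranked.

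Success has been uneven between laboratories, and expression differences can resemble locus effects. Confirm the ranking with independent lines.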